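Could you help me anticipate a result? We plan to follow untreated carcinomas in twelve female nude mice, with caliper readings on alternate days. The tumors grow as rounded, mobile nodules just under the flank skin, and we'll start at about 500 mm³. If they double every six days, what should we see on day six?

You'll be assigning everything between the jaws to tumor, and such totals mislead when something else supplies much of them. Polymer on nanotubes is overestimated from weight lost on heating, probably because the tubes burn too. Likewise, in the mouse cheek, surrounding muscle can give a reading near 100 mm³ with almost no tumor, which shrinks apparent fold-change.

That requires a small mass buried in substantial tissue. Yours will be about a centimetre across, above the muscle and covered only by thin skin, so tumor will dominate the reading.

Expect roughly 1,000 mm³, with ordinary scatter between animals. Measure length and width, calculate length × width²/2, and divide by each mouse's starting value as usual.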